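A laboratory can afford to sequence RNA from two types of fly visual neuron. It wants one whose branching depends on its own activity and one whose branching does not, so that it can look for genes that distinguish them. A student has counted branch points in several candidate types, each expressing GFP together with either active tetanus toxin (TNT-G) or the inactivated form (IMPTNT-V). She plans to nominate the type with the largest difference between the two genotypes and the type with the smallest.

**Question 1. Which nomination is less secure, and why?**

The supposedly unresponsive type is less secure. IMPTNT-V can slightly change branching and may retain some activity, so matching counts could mean that both constructs altered the cell or that neither did. A large difference is detectable with two groups, but a small one does not establish insensitivity. She could end up sequencing two responsive types.

**Question 2. What should she collect and calculate before choosing?**

Above all, she needs flies expressing the reporter alone. For each shortlisted type, she should raise them alongside both toxin genotypes, matching driver, reporter and background. If microscope hours run short, she should image fewer regions and keep every genotype. Where left and right partners overlap, she should label just one. Dendrites and terminals need separate counts, since gains in one can offset losses in the other.

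With regional means R (reporter alone), I (inactivated) and T (active), she calculates three differences with confidence intervals. T − R is the total change, I − R is the control's own effect, and T − I is what active toxin adds. Her original comparison equals (T − R) − (I − R), so it omits whatever change the two constructs share.

**Question 3. What would justify spending the sequencing budget?**

She should first decide how large a change matters. For the unresponsive type, the intervals for both T − R and I − R should exclude changes that large. An I between R and T warns that her original figure may be too small. Equal shifts in I and T could reflect either residual activity or nonspecific effects.

For the responsive type, she should rule out differences in GFP brightness and repeat the test with the potassium channel Kir2.1, because toxin could impair growth directly through vesicle trafficking.

Evidence for the control's shift is sparse and its cause is unsettled, so she must measure it in each candidate. No standard correction exists.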